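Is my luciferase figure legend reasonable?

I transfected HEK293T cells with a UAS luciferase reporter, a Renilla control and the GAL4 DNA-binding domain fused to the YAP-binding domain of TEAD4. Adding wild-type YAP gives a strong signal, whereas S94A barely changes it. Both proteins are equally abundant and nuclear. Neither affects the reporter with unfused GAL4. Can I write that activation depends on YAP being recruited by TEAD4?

Yes, that reading fits your assay.

The time to worry about S94A is when several YAP partners could produce the readout, as with endogenous IL6 or mammosphere formation. The substitution can weaken association with serum response factor as well as TEAD, so losing one of those responses does not identify the responsible factor. There you would need to knock down the TEADs while expressing wild-type YAP.

What settles your case is that YAP does nothing with unfused GAL4. It activates this reporter only when you supply the TEAD4 fragment, so you have already compared intact YAP with and without the partner. An independent route through another factor would have appeared in that control.

Go ahead with the standard analysis. Divide firefly by Renilla in each well, express the result relative to GAL4-TEAD4 plus empty vector, and compare wild type with S94A across independent transfections. Show the unfused control and expression blot alongside. Your legend can say that YAP activates the reporter through TEAD4 and that S94A impairs this activation.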